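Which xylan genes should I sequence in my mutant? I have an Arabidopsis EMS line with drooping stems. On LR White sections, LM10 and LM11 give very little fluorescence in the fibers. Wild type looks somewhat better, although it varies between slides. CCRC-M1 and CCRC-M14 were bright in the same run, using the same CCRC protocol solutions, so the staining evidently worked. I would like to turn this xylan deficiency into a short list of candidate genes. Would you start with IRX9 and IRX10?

**Best answer:** Hold off on the gene list, because those slides do not yet establish a xylan deficiency. Look up the NaCl in your buffer. CCRC protocols usually call for 500 mM, and LM and JIM antibodies can label weakly or erratically at that level. Your bright mouse CCRC antibodies say nothing about how the rat ones fared, and a variable wild type is a warning that the genotype difference could be technical.

I would do the following.

1. Mix two bottles of 10 mM potassium phosphate, pH 7.2. One gets 100 mM NaCl (5.84 g/L), and the other gets 500 mM (29.2 g/L).
2. Cut adjacent sections of both genotypes, enough for replicates of LM10 and LM11 in each buffer. Include a proven xylan-positive tissue and no-primary slides in both, as lower salt can increase background.
3. Block and add primaries as you normally do, ideally in the corresponding buffer.
4. Take all buffer washes **and the anti-rat secondary diluent** from the corresponding bottle. This is the essential change, since the primary has to stay attached through both.
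5. Match antibody lots, dilutions, times and exposure throughout.

If real wall signal comes back at 100 mM, repeat the genotype comparison there. Should the mutant then match wild type, these images give you no reason to favor xylan genes. If even your positive tissue is dim in both buffers, it is time to check the secondary and primaries. If the controls shine at 100 mM and the mutant stays dim, it has fewer accessible xylan epitopes. That could reflect masking or altered substitution, so get wall sugar analysis before narrowing the search to backbone synthesis.

Keep your CCRC slides separate at 500 mM, and report both buffers. The salt advice is one lab's practical finding and may not apply to every antibody, which is why the paired slides are worth doing.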